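How often does a laboratory step do only what we ask? Supplying copper and zinc to the stripped enzyme SOD1 refills its metal sites, but can oxidize its sulfur-bearing cysteines too. Tests of metal content and activity pass the altered protein as fully restored.

Heating certain double-ring sulfur compounds with thiolate should merely remove two methyl groups. It can instead cut out a sulfur and fuse the rings, giving a deceptively similar spectrum. Both procedures reach parts of a molecule that nobody meant to touch.

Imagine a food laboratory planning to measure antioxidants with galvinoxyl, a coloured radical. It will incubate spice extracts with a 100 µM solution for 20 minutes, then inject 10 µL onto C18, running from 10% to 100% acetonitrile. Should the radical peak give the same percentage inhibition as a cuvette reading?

Once more, a susceptible molecule faces conditions assumed to do a single job, and may emerge as something else. The separation takes the place of the copper or thiolate, and reduced galvinoxyl would be the unplanned product. A fixed loss from every injection would inflate inhibition, and a large one would leave no peak.

For galvinoxyl this is only a possibility. For DPPH, a radical used in the same way, it is established that water-rich gradients consume it, sometimes entirely at 1 mM. The remedy there is to inject DPPH alone at 0.5–3 mM and work above where the radical-to-reduced ratio levels off, starting at 2.5 mM. The laboratory should run an equivalent series of pure galvinoxyl under its own gradient and, if that ratio rises with concentration, set the assay on the plateau.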